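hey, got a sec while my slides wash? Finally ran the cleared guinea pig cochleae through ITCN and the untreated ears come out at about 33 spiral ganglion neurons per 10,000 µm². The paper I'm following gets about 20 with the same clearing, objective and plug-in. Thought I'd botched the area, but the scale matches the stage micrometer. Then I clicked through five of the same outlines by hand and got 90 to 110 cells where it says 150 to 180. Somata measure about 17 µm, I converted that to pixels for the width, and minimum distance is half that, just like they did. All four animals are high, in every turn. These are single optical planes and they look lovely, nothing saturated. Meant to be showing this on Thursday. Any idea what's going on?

My best bet is that ITCN is running at a threshold of 0.0, so it's counting faint peaks as neurons. There are two versions, and the one from the ImageJ website seems to lack the setting. Look for a threshold field. If there's none, assume 0.0 and install the version from UC Santa Barbara's Center for Bio-Image Informatics. Set it to 0.1 and rerun your five outlines. Your hand counts work out at about 20 per 10,000 µm², so the ears look fine.

If it still runs high, see where the extra dots fall:

1. If they're on background or fibres, raise the threshold in steps until they disappear, stopping before you lose dim neurons. If they sit mainly in dark gaps between bright cells, untick "Detect Dark Peaks".
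2. If there are two or more per soma, it's splitting cells, which happens easily with bright cytoplasm around a darker nucleus. Raise the minimum distance to about 12 to 14 µm, converted to pixels. If needed, add a Gaussian blur with a sigma of 1 to 2 µm, checking that touching neurons stay separate.
3. If they're on small satellite or Schwann cell nuclei, increase the width slightly and raise the threshold. Bright glia may be hard to exclude, since ITCN only looks for blobs.

Change one setting at a time on your five outlines, then test on a few fresh hand-counted ones from different animals and turns. Aim for agreement within about 10%, with dots on the right cells, then lock the settings, record the plug-in's source and threshold, and rerun everything. Include treated ears if you have them, because false hits can matter more in a sparse ganglion. Multiplying counts made at 0.0 by 0.63 gives only a rough whole-cochlea estimate, since the excess varies by turn.

If it isn't behaving by Wednesday, count one plane per turn per animal in Cell Counter and show those. At around 100 cells per outline, that's only an hour or two.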